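What does a healthy control really prove?

When cells are broken up to isolate their chromosomes, the weakly bound regulator YAP1 drifts off during washing. Firmly bound histone proteins remain, so the preparation looks sound and YAP1's binding is underestimated.

When DNA is purified from yeast, RNA paired with freshly activated genes is probably lost on the way. More stable pairings at a control gene survive, making the absence convincing. Both controls appear to withstand handling better than the thing being studied.

**Exercise**

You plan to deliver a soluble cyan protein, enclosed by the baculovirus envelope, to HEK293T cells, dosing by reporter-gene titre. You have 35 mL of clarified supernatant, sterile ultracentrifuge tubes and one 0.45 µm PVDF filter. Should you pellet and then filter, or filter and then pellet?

**Solution**

The cyan protein is vulnerable, like YAP1 or the unstable pairings, while the genome is the hardy control. Titre could therefore rate both routes alike even if one lost much of the cargo.

Analogy cannot tell you which route that is. It is a particular fact about baculovirus that filtering the concentrate can severely impair protein delivery while scarcely affecting titre, probably through envelope damage. Stocks filtered while dilute deliver well.

Filter first, then pellet at 80,000 × g for 90 minutes. Resuspend gently in 1 mL of ice-cold sterile PBS, aliquot aseptically, and culture a sample for contamination. Assess any additional step by cyan fluorescence in cells at 4–8 hours.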